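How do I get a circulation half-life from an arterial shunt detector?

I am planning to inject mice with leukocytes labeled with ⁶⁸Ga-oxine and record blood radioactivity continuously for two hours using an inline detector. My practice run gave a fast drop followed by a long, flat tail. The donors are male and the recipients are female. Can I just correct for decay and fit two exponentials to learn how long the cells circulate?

Best answer: Not yet. Your detector also counts gallium released by dying cells, so that tail may exaggerate how long leukocytes circulate. A free-gallium or killed-cell run can expose the problem, but to reduce it you need the loose metal excreted.

Give deferiprone, 26 mg/kg by gavage, 30 minutes before the cells. It suits gallium better than deferoxamine, which is the choice for ⁸⁹Zr. Dosing normally continues three times daily, so the first dose covers your recording. Add it to your animal approval, and keep some mice unchelated for comparison.

Live cells appear to hold their label, but confirm equal retention in deferiprone and buffer over two hours, with detergent-lysed cells as a release control. Clearance is incomplete, so also run free gallium with and without the drug.

The supporting evidence is limited, so check timed blood samples by Y-chromosome qPCR. Convert to percent injected dose per gram as 100 × cells per gram ÷ cells injected. The ratio of areas under the radioactivity and qPCR curves should approach one. Correlation can look excellent despite a severalfold error.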